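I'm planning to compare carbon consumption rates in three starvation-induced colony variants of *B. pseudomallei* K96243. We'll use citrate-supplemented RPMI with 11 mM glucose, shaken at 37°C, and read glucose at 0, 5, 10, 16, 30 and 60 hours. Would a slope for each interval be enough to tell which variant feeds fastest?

Those slopes would exaggerate early consumption. Under your conditions, gluconate builds up in the medium to about 30–90% of the starting glucose before declining, although K96243 has no annotated glucose dehydrogenase. The amount differs by variant, so even your ranking could be wrong.

Keep your time points, but quantify glucose and gluconate in every variant. One proton NMR spectrum gives both. Add their millimolar concentrations, then divide the drop in that total by the hours elapsed. Compare the variants on this net rate.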